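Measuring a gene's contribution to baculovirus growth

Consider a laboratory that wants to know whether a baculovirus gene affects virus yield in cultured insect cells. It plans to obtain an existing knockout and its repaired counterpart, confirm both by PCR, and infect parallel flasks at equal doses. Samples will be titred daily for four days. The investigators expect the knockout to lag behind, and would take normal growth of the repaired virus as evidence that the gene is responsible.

Sequence the entire genomes of the two stocks that will go into the flasks. A repaired virus is a sound control when it matches the knockout everywhere else, which PCR at the target cannot establish. Extra flasks do not help, because each inherits the same background.

Among herpes simplex virus 1 strain 17syn+ derivatives from one source, a mutant and its repaired partner can have the correct alleles yet differ by about a dozen protein-altering mutations. This gives neither a rate nor an expected count for baculoviruses, but the same logic applies, so the pair should be checked as follows.

First, keep passage to a minimum and take DNA from the working stocks. Passage adds mutations, so an ancestor's sequence may not describe them.

Second, align both sets of reads to one reference and confirm where the edit begins and ends.

Third, list all substitutions, indels, large deletions and foreign sequence that the stocks do not share. Note any regions, such as tandem repeats, that the reads cannot resolve.

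Fourth, record each variant's coding effect and frequency, dividing supporting reads by total reads at that position. Intermediate frequencies suggest a mixed stock.

Fifth, judge the match. A matched pair shares essentially all near-fixed variants outside the edit. Shared variants cannot by themselves explain a growth difference, whereas unshared ones might. Mismatched viruses can still grow alike, so a mismatch weakens the case for the gene without disproving it.

Sixth, resolve any mismatch. One workable course is to test whether independent, sequenced knockouts lag while several viruses with the gene intact do not. Another is to derive a fresh pair from one cloned genome and sequence that pair too. A sequenced, matching parent can stand in for the repaired virus. Neither course is established as the better one.

Until the backgrounds match or independent knockouts confirm the lag, report the curves with a statement that background mutations have not been excluded.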